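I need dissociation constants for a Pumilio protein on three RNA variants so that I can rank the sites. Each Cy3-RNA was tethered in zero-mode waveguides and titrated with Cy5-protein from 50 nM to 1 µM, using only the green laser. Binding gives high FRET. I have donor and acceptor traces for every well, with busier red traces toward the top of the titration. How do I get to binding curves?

Occupancy usually comes from thresholding FRET efficiency, but labeled protein sticking to waveguides raises the acceptor (A) without lowering the donor (D), making affinities look too tight. Require the donor drop instead. Correct background and bleed-through, exclude donor blinks and bleaching, and take each trace's upper donor plateau median as D0. Calculate A × (D − D0)² and set one threshold per trace, between baseline and clearly anticorrelated events. Then fit bound fraction against concentration. This score's error rates are unmeasured, so check that a nonbinding RNA gives essentially no events with 1 µM labeled protein.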